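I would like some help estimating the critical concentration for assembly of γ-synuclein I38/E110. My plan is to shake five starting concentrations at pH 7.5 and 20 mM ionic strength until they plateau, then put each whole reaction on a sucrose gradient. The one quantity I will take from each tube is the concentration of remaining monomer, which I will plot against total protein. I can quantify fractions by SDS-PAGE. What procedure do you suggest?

Your whole-reaction gradients will do this job. With this variant and buffer, oligomers travel to the same 50% sucrose layer as fibrils, so someone who wanted a fibril yield would have to pellet first and fractionate the supernatant. You are measuring only monomer, which stays at 10% sucrose or less. How the bottom layer divides between oligomers and fibrils never enters your calculation.

1. Mix each finished reaction gently and save an aliquot for measuring its total protein concentration.
2. Layer a known volume of the reaction on a 10–50% (w/v) sucrose step gradient. Prepare matching tubes with fresh monomer and preformed fibrils to mark the zones.
3. Centrifuge at 113,000g for 4 hours, and collect fractions promptly, using the same volumes and timing for all five reactions.
4. Quantify every fraction by SDS-PAGE against known amounts of γ-synuclein, keeping the bands within the linear range of the stain. Include the lower fractions and anything resuspended from the tube bottom, since you need them to compare recovery with the amount loaded.
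5. Add up the protein in the zone marked by fresh monomer. Provided recovery is good, divide this by all the protein recovered and multiply by the reaction's total concentration. That gives the concentration of remaining monomer. Repeat any run with a large unexplained loss.
6. Sample again later to confirm that the monomer level has stopped changing, and plot the settled values against total protein.

For reactions that have assembled, look for a monomer concentration that stays about the same as total protein rises. That level is your apparent critical concentration under these conditions. If monomer keeps climbing across the series, you do not yet have a level to quote.

Go ahead with a single gradient per sample, loaded directly, and take your numbers from the monomer zone.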